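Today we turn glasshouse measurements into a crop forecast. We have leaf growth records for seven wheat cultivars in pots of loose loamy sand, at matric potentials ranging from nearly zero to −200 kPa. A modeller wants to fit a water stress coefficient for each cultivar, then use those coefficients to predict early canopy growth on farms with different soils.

Ask what else changed in those pots. As loamy sand dries this far, its resistance can climb from roughly 0.3 to 1 MPa. Wheat is already stunted at 0.75 MPa with abundant water. Your coefficient could therefore describe hardening, and mislead you on another soil.

So calibrate penetrometer resistance against water content. Then grow the cultivars in wet sand columns, surface-loaded to about 0.75 MPa, alongside unloaded controls. Compare proportional leaf shortening with that in the pots. If the responses match, you cannot justify assigning those coefficients to water alone.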